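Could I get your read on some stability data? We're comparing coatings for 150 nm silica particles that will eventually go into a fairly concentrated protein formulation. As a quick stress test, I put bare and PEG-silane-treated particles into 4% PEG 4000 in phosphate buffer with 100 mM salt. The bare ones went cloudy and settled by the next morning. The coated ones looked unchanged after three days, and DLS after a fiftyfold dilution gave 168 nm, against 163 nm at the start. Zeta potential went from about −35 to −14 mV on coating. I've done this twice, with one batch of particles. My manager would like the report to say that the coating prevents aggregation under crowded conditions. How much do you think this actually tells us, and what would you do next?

It's good evidence that the coating improves stability in this test, but "prevents aggregation under crowded conditions" goes too far. The contrast with bare silica is clear, the zeta shift is consistent with grafting, and 163 versus 168 nm is probably within measurement scatter.

The main gaps are that the challenge may be too mild, since PEG this short can need roughly 8 to 10% to flocculate PEG-grafted particles, and that fiftyfold dilution removes the depletion attraction, so reversible clusters could fall apart before you measure them. PEG is also a poor stand-in for protein. It adsorbs to bare silica, which may contribute to that sample's failure, while proteins can bind to gaps in your coating. And two runs on one batch don't show that the coating is reproducible.

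I'd write: "In two tests on one batch, PEG-silane-coated particles showed no visible settling or appreciable irreversible aggregation after three days in 4% PEG 4000 in phosphate buffer with 100 mM salt, whereas bare particles settled overnight."

Next, I'd go straight to the real formulation at its intended protein concentration, pH and storage temperature, ideally with three independent coating batches. Include protein alone and both particle types in buffer alone, which shows whether salt explains the bare result. Follow undiluted samples by turbidity and microscopy for two to four weeks, keeping diluted DLS as the check for irreversible aggregates. If that holds up, your manager gets a more useful claim.

If you keep the PEG screen, find the threshold for your own coating, which may differ. Run 4 to 15% from a 30% stock, look for sediment, and check that it redisperses on dilution.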